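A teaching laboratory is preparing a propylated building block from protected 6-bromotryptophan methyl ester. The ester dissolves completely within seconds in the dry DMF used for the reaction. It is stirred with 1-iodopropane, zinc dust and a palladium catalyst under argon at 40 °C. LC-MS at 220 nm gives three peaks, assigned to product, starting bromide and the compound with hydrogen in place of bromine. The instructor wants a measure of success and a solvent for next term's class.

Each substrate molecule couples, remains unchanged or loses bromine, giving peak areas P, S and D. Assuming similar absorbance, the product fraction is therefore P/(P + S + D). Coupling needs dissolved substrate to meet the catalyst. With hydrophobic peptides that dissolve poorly in DMF, S and D tend to grow at the expense of P, and a minority share of DMSO helps. This ester dissolves completely, so its supply to the catalyst is not limited by dissolution. Keep neat DMF and apply the formula as usual, looking for about 80–90% product and under 10% debromination.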